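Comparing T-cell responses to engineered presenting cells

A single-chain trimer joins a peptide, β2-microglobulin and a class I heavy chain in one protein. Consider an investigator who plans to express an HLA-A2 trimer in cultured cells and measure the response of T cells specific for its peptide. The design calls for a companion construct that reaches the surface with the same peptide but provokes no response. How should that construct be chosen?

No substitution should be presumed to silence every T-cell receptor. The widely used K66A silences many, yet remains stimulatory for a hepatitis B-specific cytotoxic line. V152E abolishes activation of that line and of an unrelated receptor. It is therefore the first candidate, unless K66A is already known to silence the receptor in hand. Its record extends to just two specificities, using trimers on CHO cells, so each new application requires a test.

Introduce V152E, numbered from the start of the mature heavy chain, into the trimer bearing the cognate peptide. Only a construct that would otherwise stimulate can show a loss of recognition. Express mutant and wild type transiently and match their total surface HLA-A2 staining, because poor expression can imitate silencing. Coculture with the T cells for three hours, then measure CD107a, IFN-γ and TNF.

Wild type should activate, and the mutant should be comparable to untransfected cells. Where activity persists, screen other helix substitutions. Where it disappears, confirm the result in stable clones and adopt the mutant.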